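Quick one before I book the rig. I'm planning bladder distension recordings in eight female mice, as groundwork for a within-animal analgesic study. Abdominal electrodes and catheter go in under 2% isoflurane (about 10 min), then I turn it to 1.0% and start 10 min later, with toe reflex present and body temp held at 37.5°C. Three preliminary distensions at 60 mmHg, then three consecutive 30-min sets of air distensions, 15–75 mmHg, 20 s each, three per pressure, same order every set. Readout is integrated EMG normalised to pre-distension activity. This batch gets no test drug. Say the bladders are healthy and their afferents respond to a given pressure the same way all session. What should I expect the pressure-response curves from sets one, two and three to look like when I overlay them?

Your signal starts as bladder pressure, becomes afferent firing, passes through spinal and brainstem circuits to abdominal motor neurons, and ends as an EMG ratio. Air could leak around the catheter, but regulated pressure compensates for small leaks, and you've stipulated stable afferents. At the far end, electrode drift or changing background activity could shift the ratio, though secure wires should keep that modest and raw traces will reveal it.

The big loss is in the middle, where isoflurane determines how much afferent input becomes contraction. This reflex is very sensitive to depth, and a toe reflex only places you within a broad window. You start just 20 minutes after induction, then record for another 90. Brain isoflurane falls within minutes of turning down the dial, so lingering 2% should affect mainly the earliest trials. Slower tissue equilibration, respiratory depression and central habituation continue much longer, and three preliminary distensions are unlikely to exhaust them. Normalising to resting EMG won't correct a change in reflex gain.

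So I'd expect all three curves to rise with pressure but not superimpose. My best bet is set one highest, with two and three progressively flatter, especially at 45–75 mmHg, although I'm less sure of the direction than of the drift. In your later study, that decline would look like analgesia.

Book extra time to step the isoflurane down gradually and settle at the recording level, roughly 60–90 minutes altogether. Confirm that drug-free sets then overlap, and include time-matched vehicle animals when you test the analgesic.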